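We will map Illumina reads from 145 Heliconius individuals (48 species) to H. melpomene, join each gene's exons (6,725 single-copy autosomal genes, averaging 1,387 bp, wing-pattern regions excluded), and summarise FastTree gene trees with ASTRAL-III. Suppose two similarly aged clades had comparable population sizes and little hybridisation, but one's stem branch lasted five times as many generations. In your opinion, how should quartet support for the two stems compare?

Let's draw a stem with four lineages around it. A gene tree can resolve them in three ways, and the chance of matching the species tree is 1 − (2/3)exp(−t), where t is the stem's duration in generations divided by twice the effective population size. With comparable populations, five times the generations gives us five times t, and much more opportunity for lineages to coalesce within the stem.

Now we should ask whether joining exons spoils this. Exons separated by introns can recombine, so one gene may blend several histories. Its tree will tend to follow the strongest signal, which can shift the support values. But on the long stem most segments already agree, while on the short stem the two alternative histories remain common. To erase the contrast, blending would have to make the short stem's genes almost as consistent as the long stem's. With only about 1,387 bp per gene and few substitutions on that short branch, that is unlikely.

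We also expect some FastTree error from such short alignments. This generally pulls support towards one third, and it hits the short stem hardest because fewer changes accumulated there. It should preserve the ordering.

So we expect clearly higher quartet support for the longer stem, though not five times higher. As rough illustrations before estimation error, t values of 0.2 and 1 give 45% and 75%, while 0.5 and 2.5 give 60% and 95%. The two would look similar only if both stems were extremely short or both already long enough to approach 100%.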